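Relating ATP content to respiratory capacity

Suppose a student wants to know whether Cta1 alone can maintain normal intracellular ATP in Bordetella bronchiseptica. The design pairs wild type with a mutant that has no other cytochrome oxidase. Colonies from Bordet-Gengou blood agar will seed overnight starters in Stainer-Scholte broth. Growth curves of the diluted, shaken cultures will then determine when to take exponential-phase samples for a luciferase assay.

The ATP comparison requires two growing cultures, and this design may deliver only one. A Cta1-only starter taken directly from blood agar can stay clear, inviting the false conclusion that the oxidase supplies too little energy for growth. After passage on Stainer-Scholte agar, the strain grows in the same broth, reaching roughly the wild-type rate when shaken in air.

The earlier medium may matter through changes in gene expression, or small blood-agar colonies may carry too few living cells. An additional mutation is a less likely explanation. The preparation is the same under each account.

Incubate the mutant on blood agar at 37°C for at least 72 hours, compared with the usual 48 for wild type. Restreak both on Stainer-Scholte agar so that their histories match. Use those colonies to start supplemented broth, grow for 18 hours at 37°C, dilute to an OD600 of 0.1, and shake. If ATP is normalised to colony counts on blood agar, allow those plates at least 72 hours too, as the mutant can remain slow there. Sample for ATP only once both cultures are growing exponentially.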